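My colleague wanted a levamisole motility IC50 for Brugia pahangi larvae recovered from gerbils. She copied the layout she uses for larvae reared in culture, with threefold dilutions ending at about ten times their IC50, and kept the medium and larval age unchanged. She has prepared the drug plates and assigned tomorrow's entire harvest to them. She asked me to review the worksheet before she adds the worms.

I would remake the plates with a much higher ceiling. The layout assumes that rearing leaves sensitivity unchanged. In heartworm, cultured larvae keep moving while their development stalls, and host-reared ones can need a hundred times more drug or beyond. A similar gap here would consume the harvest without locating the midpoint.

Extend the series to 300–1,000 times the cultured IC50, or to the highest level that stays dissolved in complete medium. Retain one dose near the old IC50, place most worms at the upper doses, and match the control to the highest solvent level. Run cultured larvae in parallel, comparing length and moulting.

Fit percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C). Give only a lower bound if immobility never reaches half, and call the estimate approximate if it lacks an upper plateau.

The heartworm evidence is limited, and frailty is an unproven explanation. Brugia may shift by a different amount or not at all, which the parallel groups will reveal.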